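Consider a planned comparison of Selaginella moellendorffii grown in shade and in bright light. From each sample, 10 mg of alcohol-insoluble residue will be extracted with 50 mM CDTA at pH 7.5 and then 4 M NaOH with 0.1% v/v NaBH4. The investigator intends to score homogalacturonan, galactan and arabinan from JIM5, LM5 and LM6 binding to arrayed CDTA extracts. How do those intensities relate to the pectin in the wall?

Ignoring losses, a polymer's starting amount T divides into a CDTA portion C, a NaOH portion N and a residue R:

T = C + N + R.

In the linear range, the background-corrected signals are aC and bN, where a and b reflect spotting and antibody binding. The CDTA signal thus equals a(T − N − R). It represents the whole wall only if N and R are small.

Ignoring the NaOH extract assumes that bN is negligible, either because CDTA took the pectin or because alkali abolished binding. In this spikemoss, however, bN can exceed aC for all three antibodies, and JIM5 binds despite ester removal. Both signals must therefore be measured, unsaturated and per equal starting mass. Trying LM19 beside JIM5 checks for missed unesterified homogalacturonan.

Since a and b can differ, the signal ratio is not a mass ratio. Neither signal measures R, which can contain most of the pectic sugars. Any claim of scarce pectin needs galacturonic acid measured in the starting material and all three fractions.

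For both light treatments, probe both extracts with all three antibodies.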